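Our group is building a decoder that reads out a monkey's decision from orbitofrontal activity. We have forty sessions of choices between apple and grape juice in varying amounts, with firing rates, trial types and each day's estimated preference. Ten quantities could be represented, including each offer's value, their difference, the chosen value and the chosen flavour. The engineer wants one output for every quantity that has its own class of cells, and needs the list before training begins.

Suppose each cell's rate across trial types equals a baseline, plus a gain times one variable, plus noise. Centring removes the baseline, and scaling to unit length removes the gain's magnitude. Cells therefore gather on a sphere around their variable or its negative.

Two variables with correlation r lie √(2(1 − r)) apart, so correlated ones have neighbouring clouds. Daily preference shifts move quantities such as chosen value, widening the pooled clouds. Clustering can then merge real classes, and a chance-corrected score may favour dropping a real variable. The best-scoring list could leave the decoder short of outputs, so determine its length separately.

1. Average responses by trial type. Pool sessions with identical trial types and similar relative values, splitting bimodal groups and removing outliers.
2. Centre and normalise responses and candidates, inspect candidate correlations, and add mirrored responses.
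3. Run spherical k-means over odd and even cluster counts to get partitions U. Decide beforehand whether to exclude two clusters, which may just reflect mirroring.
4. Check that clustering exceeds that in category-free simulations. Otherwise, no list describes cell classes.
5. For every candidate subset, assign responses to the signed variable with the highest cosine similarity, giving V.
6. Calculate adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Average over pools, weighted by size, inspect the full grid and jackknife.
7. Fix the output count from prior evidence, or by regression, adding variables while each explains at least another 5% of responses.
8. Give the engineer the best subset of that size, noting which members recur across pools.

The AMI peak might retain only about half the variables, but evidence for that fraction is thin. Measure the shortfall by simulating known variables with your own correlations, noise and preference shifts.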